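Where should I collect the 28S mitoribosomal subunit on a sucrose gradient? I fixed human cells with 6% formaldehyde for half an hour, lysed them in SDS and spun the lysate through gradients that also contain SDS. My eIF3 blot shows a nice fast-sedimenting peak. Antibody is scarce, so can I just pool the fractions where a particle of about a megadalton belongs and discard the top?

That pool would probably miss your proteins, which are likely sitting at the top as monomers. In any SDS separation, only covalently linked subunits reliably travel together. Formaldehyde can secure cytosolic eIF3 while leaving the 28S subunit, and matrix-facing Complex I, insufficiently linked. Each compartment therefore needs its own check. Blot top, middle and bottom pools for two 28S proteins, alongside pools from an unfixed, native gradient. A particle seen only natively points to inadequate crosslinking. The evidence is limited and comes from columns, so run this check before discarding anything.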